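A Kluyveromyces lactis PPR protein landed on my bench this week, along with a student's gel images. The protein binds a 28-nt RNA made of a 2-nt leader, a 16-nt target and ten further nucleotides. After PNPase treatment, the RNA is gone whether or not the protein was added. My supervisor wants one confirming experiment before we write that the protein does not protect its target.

An empty lane after PNPase digestion can come from either an unoccupied site or an occupied site that the enzyme overran. The ten trailing nucleotides here could let PNPase take hold and then force the protein off, so an exact repeat would settle nothing.

I will shorten the RNA to 18 nt, so that it finishes on the last base of the target with a 3′ hydroxyl. Trace labelled RNA and about 1 µg of protein will sit in 15 µL on ice for 20 minutes. They will then receive 0.2 µg of PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.

What counts is the 18-nt band relative to a protein-only lane. Even partial survival is meaningful if it grows with protein dose and is absent with BSA or a similar nonbinding RNA. Locating the protein's edge is a separate job for Dis3 and a tailed substrate.

The explanation is inferred from sparse evidence, and findings elsewhere are mixed. I will put both lengths on one gel to test it.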